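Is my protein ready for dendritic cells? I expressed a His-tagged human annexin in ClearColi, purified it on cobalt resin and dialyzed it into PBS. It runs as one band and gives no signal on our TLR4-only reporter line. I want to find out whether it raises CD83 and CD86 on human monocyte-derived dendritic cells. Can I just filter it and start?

Best answer: Treat it with polymyxin B resin first. Your reporter misses other bacterial stimulants, probably TLR2-activating lipoproteins, which this resin can strongly reduce. Mix protein at 1 mg/ml with 200 µl of washed resin per milligram for 8 hours at room temperature. Remove the beads, filter and remeasure the concentration.

Titrate treated and untreated protein at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal at your working dose. Without extra CD14, even lipopeptide-sensitive cells may barely respond. Evidence is limited, so try a small portion first.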